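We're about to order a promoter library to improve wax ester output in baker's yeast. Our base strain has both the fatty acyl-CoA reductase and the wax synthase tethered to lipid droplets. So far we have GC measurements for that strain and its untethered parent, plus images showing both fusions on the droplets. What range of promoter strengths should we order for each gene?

Hold the order until you know which enzyme should be tethered. Droplet space seems to be limited, so raising one fusion may displace the other, and your whole library could trail a singly tethered strain. Tether the wax synthase alone first, since its fatty alcohol substrate favors oil most. Compare both orientations, remembering that it also needs cytosolic acyl-CoA. Separately, test the reductase facing outward. Double tethering is harmless in some groups' hands, so check yours against the best single fusion. Build the library, spanning weak to strong promoters, on whichever arrangement produces more.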